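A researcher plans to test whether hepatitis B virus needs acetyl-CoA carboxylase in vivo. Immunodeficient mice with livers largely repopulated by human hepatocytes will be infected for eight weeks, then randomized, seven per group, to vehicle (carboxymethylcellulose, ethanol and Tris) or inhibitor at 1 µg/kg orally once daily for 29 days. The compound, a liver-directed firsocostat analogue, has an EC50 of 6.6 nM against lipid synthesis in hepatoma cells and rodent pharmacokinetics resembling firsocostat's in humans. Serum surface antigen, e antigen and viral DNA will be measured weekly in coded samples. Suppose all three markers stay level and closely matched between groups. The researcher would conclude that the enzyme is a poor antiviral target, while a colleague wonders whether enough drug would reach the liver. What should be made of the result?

The result would say little about the target, because the dose is probably far too low to inhibit the enzyme throughout the day. The colleague's doubt is justified.

At 1 µg/kg, a 25 g mouse receives 25 ng, or roughly 45 pmol for a firsocostat-sized molecule. Even if all of it arrived at once in a 1.5 g liver, the total concentration would be only about 30 nM, a few times the EC50. Incomplete absorption, protein binding and clearance would probably put free drug well below 6.6 nM for most of each day. Liver targeting cannot raise that ceiling, and a half-life of hours allows little accumulation. For comparison, firsocostat is given to people at about 20 mg daily, roughly 300 times more per kilogram.

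The researcher should check whether mg/kg was intended, then run a dose-ranging pilot measuring liver drug levels and malonyl-CoA or new lipid synthesis. Flat viral markers would count against the target only once sustained enzyme inhibition in the humanized liver had been confirmed.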